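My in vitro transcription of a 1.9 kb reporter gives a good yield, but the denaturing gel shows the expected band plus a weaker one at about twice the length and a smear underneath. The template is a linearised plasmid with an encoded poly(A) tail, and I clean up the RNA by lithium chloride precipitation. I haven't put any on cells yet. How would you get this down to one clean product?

Suspect incompletely linearised plasmid first, since it allows read-through. Redigest, confirm complete cutting beside uncut plasmid, and gel-purify. Use an enzyme leaving blunt ends or 5′ overhangs.

A band at almost exactly double length also suggests T7 extending the RNA back on itself. If it survives a clean template, shorten transcription to one or two hours with less polymerase, or try a thermostable T7 at 50 °C.

Before either, rerun 200 ng after ten minutes at 70 °C in formamide, beside intact control RNA, to exclude gel artefacts. The smear is probably truncated or degraded RNA, so use fresh NTPs, RNase inhibitor and DNase treatment.

Lithium chloride won't separate these products. Oligo(dT) removes tailless fragments, cellulose removes double-stranded RNA, which matters for cells, and HPLC is the fallback.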